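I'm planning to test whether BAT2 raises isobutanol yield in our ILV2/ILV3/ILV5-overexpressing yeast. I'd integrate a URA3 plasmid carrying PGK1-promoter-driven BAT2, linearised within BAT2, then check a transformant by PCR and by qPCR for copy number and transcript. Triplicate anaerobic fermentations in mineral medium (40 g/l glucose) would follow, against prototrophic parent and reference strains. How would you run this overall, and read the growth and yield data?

My first thought is where the plasmid will land. Cutting within BAT2 directs it to the native locus, so could I disrupt the gene? With a complete coding sequence and terminator on the plasmid, a single crossover leaves two intact copies, one behind the native promoter and one behind PGK1. That is harmless, and junction PCR plus the planned qPCR will reveal tandem insertions and confirm overexpression.

I also wonder whether the marker could explain a growth difference. The recipient must be ura3, but integration restores prototrophy and the comparators are prototrophic too, so any marker effect should be small.

I'd therefore run it as planned, using ammonium as the nitrogen source, the usual ergosterol and Tween 80, controlled pH and matched inocula. I'd sample through to glucose exhaustion, measuring biomass, glucose, ethanol, glycerol and isobutanol, with a condenser and an evaporation correction if sparging. Growth rate comes from the exponential phase, and yield from isobutanol formed against glucose consumed, probably in the range of milligrams per gram. The BAT2 strain against its ILV parent answers the question, while the reference shows what the ILV genes already contribute. A higher yield would mean that extra Bat2 helps, plausibly by converting valine to ketoisovalerate in the cytosol. An unchanged yield despite more transcript would suggest another step is limiting, and a lower one is possible because the reaction is reversible. I'd report slower growth as a separate cost, since a slower strain can still have the better yield.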